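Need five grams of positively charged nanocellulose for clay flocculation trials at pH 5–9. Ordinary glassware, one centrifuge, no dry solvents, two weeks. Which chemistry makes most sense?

I'd quaternize with glycidyltrimethylammonium chloride (GTMAC, also called EPTMAC) and sodium hydroxide. It works in water and gives a permanent charge across pH 5 to 9, whereas amines lose charge at the alkaline end.

Start with about 7 g, dry basis, of purchased, never-dried nanofibrils, since you have no homogenizer. Concentrate towards 5 to 10% solids, because excess water wastes reagent. Mix in sodium hydroxide to about 2% of the water's mass, wait 30 minutes, then add roughly 3 g of GTMAC per gram of cellulose. Stir at 60 to 65 °C for five to six hours. GTMAC is a carcinogen and sensitizer, so use gloves and a fume hood.

Dilute, neutralize with hydrochloric acid and centrifuge-wash until conductivity is low and steady, switching to dialysis if it stops pelleting. Wash thoroughly, because leftover salt and reagent also aggregate clay. Store it wet and refrigerated.

Try 0.5 g first, leaving the second week for the main batch. Confirm charge by zeta potential or by retention of an anionic dye such as Acid Orange 7 at pH 9, and repeat the treatment if it is weak.

The chlorohydrin precursor, CHPTAC, is a cheaper alternative but needs an extra equivalent of alkali. In the trials, test a wide dose range, since overdosing restabilizes clay.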